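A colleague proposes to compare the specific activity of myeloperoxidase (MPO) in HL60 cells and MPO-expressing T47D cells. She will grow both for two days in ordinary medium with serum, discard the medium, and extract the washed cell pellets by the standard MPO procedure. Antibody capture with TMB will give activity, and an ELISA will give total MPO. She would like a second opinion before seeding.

The growth conditions are appropriate. Comparisons of these lines go wrong when MPO is taken from the medium and its activity is read as the activity it had at secretion. Out there, hydrogen peroxide inactivates it by different amounts in different cultures, and catalase has to be supplied throughout conditioning.

Her samples, however, are washed pellets. The enzyme exposed to the medium is thrown away, and she measures what remains inside the cells. For intracellular MPO in HL60 and T47D, catalase in the growth medium gives no significant gain, so daily supplementation would add work without improving her answer.

The normal assay practice is all she needs. The extraction buffer should contain its usual 50 nM catalase, and the capture wells should be washed before TMB goes in. Antigen belongs in its own wells, with purified MPO calibrating both measurements. She can then divide activity by antigen and report the result as intracellular specific activity. I recommend that she seed the cells in ordinary medium as proposed.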